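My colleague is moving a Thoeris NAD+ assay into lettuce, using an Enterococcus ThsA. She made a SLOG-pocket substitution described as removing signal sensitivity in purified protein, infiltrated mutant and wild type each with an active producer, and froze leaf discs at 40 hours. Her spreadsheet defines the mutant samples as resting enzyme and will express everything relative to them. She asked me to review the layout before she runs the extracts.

Add leaves expressing the mutant alone and wild type alone, and compare them before defining anything as resting enzyme. Insensitivity in a tube does not establish basal activity in lettuce. The sensor domain may also keep the NADase shut, and pocket mutants of Bacillus cereus ThsA can become active enough to kill Nicotiana benthamiana tissue. If hers behaves similarly, normalizing to it would shrink or reverse the apparent response.

The evidence for this is limited to one enzyme in one plant, so her combination could go either way. She should test both proteins with no producer, active producer and catalytically dead producer, keeping total inoculum constant. Empty vector, a catalytically dead version of her ThsA and a constitutive NADase will show the range. She should measure protein along with NAD+, and inspect spare patches for death on days five to six.

At matched protein levels, extra depletion without producer marks a gain of function. If basal activity is not raised and active producer changes nothing, while wild type responds, she has a signal-blind mutant. Wild type with dead producer remains the proper reference for signal dependence.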